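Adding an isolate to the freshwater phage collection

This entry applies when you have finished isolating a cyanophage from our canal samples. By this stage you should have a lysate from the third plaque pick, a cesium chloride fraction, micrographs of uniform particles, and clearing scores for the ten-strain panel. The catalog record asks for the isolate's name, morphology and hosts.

Customarily, such an isolate counts as one phage, yet different phages with matching shapes can survive this purification together. We do not know how often, so check every isolate.

1. Enter hosts under the stock number, because any member could cause clearing.
2. Sequence nuclease-treated particles and assemble all clean reads de novo. Examine every viral contig, because the best one may have a companion.
3. If multiple genomes assemble, test fresh plaques by PCR for each, because one plaque can contain both.
4. Resequence single-marker lysates to verify separation. Otherwise, catalog the phages as co-occurring.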